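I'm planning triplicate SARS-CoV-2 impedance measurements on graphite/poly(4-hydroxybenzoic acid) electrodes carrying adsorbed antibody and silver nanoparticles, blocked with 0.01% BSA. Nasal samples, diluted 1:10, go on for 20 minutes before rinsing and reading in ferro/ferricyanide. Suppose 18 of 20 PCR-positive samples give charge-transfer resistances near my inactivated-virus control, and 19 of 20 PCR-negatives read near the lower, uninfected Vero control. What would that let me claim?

Charge-transfer resistance rises whenever material obstructs ferro/ferricyanide access, so mucins and other nasal proteins could mimic bound virus, particularly with a light BSA block. To explain this result, however, fouling would have to track PCR status. The negative nasal samples undergo the same dilution, incubation and rinse, yet 19 of 20 read near the uninfected control. General fouling is therefore too small to account for the separation. Masking is likewise limited, since 18 of 20 positives respond.

A narrower possibility is that infected people have more protein-rich secretions. That difference would need to reproduce the virus-control signal consistently after tenfold dilution and rinsing. Virus binding is the likelier reading, especially as the inactivated virus also reads above the Vero control, although specificity against other respiratory infections remains untested.

The result would support a proof-of-concept claim that the sensor distinguishes PCR-positive from PCR-negative nasal samples, with 90% sensitivity (95% interval roughly 68–99%) and 95% specificity (roughly 75–100%) in this panel. Overall agreement is 37 of 40, counting each sample once. It would not establish viral-load measurement or a detection limit. A broader diagnostic claim would require a fixed cutoff tested on new samples, including weak positives and people with other respiratory infections.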